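Water spreads perfectly on a hydrogel implant thickly coated with water-loving polymer, yet that implant can scar worse than a bare one, probably because prolonged chain growth roughens it. A very thin coat can prevent scarring. What I take from this reading is that a helpful treatment can be carried past its best.

Now for my own surgery.

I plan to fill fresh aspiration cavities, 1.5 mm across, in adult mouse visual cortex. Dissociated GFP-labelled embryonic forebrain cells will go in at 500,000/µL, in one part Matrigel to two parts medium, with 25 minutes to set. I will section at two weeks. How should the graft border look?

I too have picked a heavy dose of something useful without trying less. Matrigel is my coating, and firmness, like wetting, could reassure me while the tissue fares badly. I may see gaps and uneven graft sizes, and wrongly decide that these cells integrate poorly. Roughness needn't be involved; perhaps stiffer matrix hinders spreading.

The working ratio has to come from grafting experience: 1:4 sets in the cavity, though probably below the usual firm-gel threshold, and tends to fill better than richer mixes. I'll begin there. Since not every lab agrees, I'll record my lot's protein concentration and compare borders and areas at 1:3, 1:4 and 1:5.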